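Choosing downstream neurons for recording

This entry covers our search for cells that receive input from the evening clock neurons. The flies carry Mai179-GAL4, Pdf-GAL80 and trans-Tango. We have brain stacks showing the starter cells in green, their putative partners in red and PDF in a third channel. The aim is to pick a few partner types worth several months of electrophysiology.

Most people would start by ranking the red cells as evening-cell partners. However, GAL80 can leave an entire group active even when that group expresses its promoter's gene.

1. List every Mai179 cell type as a possible starter, including PDF neurons, because the genotype only predicts silencing.
2. Strike off a type only when its counterstained somata lack green signal, since surviving starters contribute their own partners.
3. Trace any survivors' known arbors first, because red cells contacting them have an uncertain source.
4. Prioritize partners that recur with independent, narrower drivers, which are less likely to share contaminants.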